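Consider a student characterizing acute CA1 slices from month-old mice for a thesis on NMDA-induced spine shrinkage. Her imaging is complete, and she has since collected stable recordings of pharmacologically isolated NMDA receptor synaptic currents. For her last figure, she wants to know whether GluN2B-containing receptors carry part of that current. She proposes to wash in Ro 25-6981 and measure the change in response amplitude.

An inhibitor should be judged against the quantity being measured. Ro 25-6981 gives a misleading negative when the endpoint is spine shrinkage driven by agonist binding and the GluN2B tail, because that signal continues when ion flow is reduced. Such a question calls for competition at the glutamate site.

Here the endpoint is the current itself, which is exactly what Ro 25-6981 inhibits. The student's proposal is appropriate.

She should record a stable baseline, apply the drug at an established subunit-selective concentration, and keep stimulating at a constant rate until the response levels off. Fractional inhibition is 1 − I/I₀, where I₀ is the mean baseline amplitude and I is the mean amplitude at the plateau. Time-matched vehicle recordings control for rundown, series resistance should be monitored, and animals serve as replicates.

A reduction beyond that seen with vehicle indicates that GluN2B-containing receptors contribute to the synaptic current. She should report it as the drug-sensitive fraction, since receptors containing both GluN2A and GluN2B are only partly inhibited.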